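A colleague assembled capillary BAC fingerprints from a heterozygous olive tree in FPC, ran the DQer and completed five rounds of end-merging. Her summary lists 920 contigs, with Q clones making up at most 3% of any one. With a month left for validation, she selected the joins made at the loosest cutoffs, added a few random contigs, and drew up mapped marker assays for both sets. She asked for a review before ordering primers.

Order the primers and audit the weak merges as planned. Priorities would change if some contigs still held about 20% or more questionable (Q) clones, since strongly supported false joins from the initial build can survive the DQer and leave that sign. Her worst contig has 3%, so there is no Q-rich group to put first, and the loosest joins are sensible suspects. She should test several clones on each side. Q content has a mixed record across labs, so her random contigs are a useful check on whether errors lie elsewhere.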